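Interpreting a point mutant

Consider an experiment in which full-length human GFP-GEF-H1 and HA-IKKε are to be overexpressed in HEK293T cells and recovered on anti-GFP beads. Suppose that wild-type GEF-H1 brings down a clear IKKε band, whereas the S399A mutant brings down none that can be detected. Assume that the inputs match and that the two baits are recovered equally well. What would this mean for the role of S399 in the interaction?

A quick verdict that S399 is essential would mistake lost binding for proof of a lost contact. S399A raises phosphorylation at the distant inhibitory site S886, and that rise is at least partly responsible for the missing band. The S399A/S886A double mutant binds IKKε, so the interaction can form without S399. Matched inputs and equal bait recovery reveal none of this.

An interpretable experiment contains four baits: wild type, S399A, S886A and the double. Probe the precipitates for GFP, HA and, with a site-specific antibody, phosphorylated S886. Express the signals relative to precipitated bait, and compare each single mutant with wild type. The reference for the double is S886A, because S886A strengthens binding even when S399 is intact and could partly offset a weakened contact or altered fold.

Raised phosphorylation in S399A, together with a double that matches S886A, points to regulation. A double that binds more weakly than S886A leaves room for a contribution from S399. With either degree of rescue, conclude that S399 is not essential for binding.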